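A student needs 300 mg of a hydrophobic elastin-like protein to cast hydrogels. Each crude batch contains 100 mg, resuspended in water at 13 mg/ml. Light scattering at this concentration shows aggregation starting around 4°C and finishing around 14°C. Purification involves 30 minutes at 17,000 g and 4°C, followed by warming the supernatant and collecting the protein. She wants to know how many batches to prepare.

**How many batches does her protocol require?**

She needs at least five. Aggregation is only beginning, so roughly 65% survives the long cold spin, and 300/65 rounds up to five.

**How could she need fewer?**

A 2-minute spin, if it clears contaminants, leaves roughly 80%, making four enough before later losses. She should try this before urea, which at 4 M can block warm collection.

**What should she verify first?**

These recoveries rest on one construct. She should spin aliquots for 2–30 minutes and measure pellet ELP over total ELP by densitometry.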